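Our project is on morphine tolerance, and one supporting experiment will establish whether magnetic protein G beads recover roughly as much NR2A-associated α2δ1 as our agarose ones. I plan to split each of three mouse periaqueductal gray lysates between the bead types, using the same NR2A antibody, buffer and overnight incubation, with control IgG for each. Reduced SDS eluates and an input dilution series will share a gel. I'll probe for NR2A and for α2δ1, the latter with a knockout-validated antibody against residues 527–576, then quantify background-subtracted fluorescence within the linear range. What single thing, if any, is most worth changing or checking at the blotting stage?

I need only a rough comparison of two bead types, so what matters is whether the blot could make unequal recoveries look equal, or the reverse. First, where will my band run? Reduction separates the disulfide-linked α2 and δ chains. Residues 527–576 lie in α2, so I expect a glycosylated band around 140–150 kDa, well clear of the antibody heavy and light chains near 50 and 25 kDa.

The most plausible false agreement would come from incompletely reduced IgG, which also runs near 150 kDa and could look similar in both eluates because I added the same amount of antibody. Knockout validation wouldn't protect me from that. But ordinary reducing SDS elution should leave little intact IgG, and I have a control IgG lane for each bead type in which it would show. Those lanes also reveal whether α2δ1 sticks more to agarose than to magnetic beads.

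Could I mistake NR2A for α2? It runs around 170–180 kDa, which a gel suited to proteins this large will resolve, and the input lanes show me where each belongs. Its signal also tells me whether any difference in α2δ1 simply follows the amount of receptor captured.

The periaqueductal gray is small, so the co-precipitated band may be faint, and two values near background could agree without meaning much. However, I am quantifying only within the linear range, with a dilution series on the same gel, so inadequate signal would be evident. Splitting each lysate removes differences between animals from the comparison, and three pairs are reasonable for spotting a large difference in recovery.

I see no remaining risk large enough to justify a change at the blotting stage, so I'll run it as planned.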